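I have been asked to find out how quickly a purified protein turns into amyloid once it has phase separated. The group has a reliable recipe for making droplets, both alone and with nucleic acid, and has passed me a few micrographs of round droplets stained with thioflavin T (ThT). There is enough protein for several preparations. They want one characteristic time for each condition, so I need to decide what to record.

The customary plan is to photograph droplets until they light up, but fresh ones already glow, probably because viscosity hinders the dye's rotation. Waiting for extra brightness could leave me waiting forever, since droplets can look the same while the sample makes fibrils. How common that is remains unclear, so I will compare my images with bulk kinetics and keep brightening out of my criteria.

What I need is whole-sample fluorescence from mixing onward. I will read a sealed plate every 15 minutes with 10–20 µM ThT, exciting at 440 nm and collecting at 485 nm, with temperature and agitation fixed. Each condition gets a blank containing dye and any nucleic acid.

After blank subtraction, I will scale clearly rising curves as f = (F − F0)/(Fplateau − F0), with F0 taken from fresh condensates. My number is the time at f = 0.5, across independent preparations. Unfinished curves need longer runs, and flat ones mean no conversion detected.

Before calling it conversion, I must also see unbranched fibrils by negative-stain electron microscopy that were absent from fresh material.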